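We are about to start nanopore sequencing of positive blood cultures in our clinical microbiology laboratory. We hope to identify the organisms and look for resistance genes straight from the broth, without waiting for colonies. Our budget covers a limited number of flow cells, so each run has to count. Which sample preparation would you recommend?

Use the QIAamp BiOstic Bacteremia kit on 1–1.5 mL of untreated broth, then remove human reads with a tool such as NoHuman. Depleting human DNA beforehand sounds economical, but most DNA in a positive bottle is usually microbial, so you would gain about 60% at the very best. You could also waste a flow cell, because the depleting MolYsis and QIAamp DNA Microbiome kits deliver impure DNA and no usable sequence in at least one laboratory. Sequence several of your own bottles first, and if microbial bases are the majority, make direct extraction your routine.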